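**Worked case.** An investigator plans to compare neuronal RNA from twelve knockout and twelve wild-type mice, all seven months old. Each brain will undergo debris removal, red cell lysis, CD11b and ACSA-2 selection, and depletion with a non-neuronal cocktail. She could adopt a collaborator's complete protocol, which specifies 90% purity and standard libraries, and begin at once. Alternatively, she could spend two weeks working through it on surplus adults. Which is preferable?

The final fraction consists of leftovers. The purity of any such fraction depends on how thoroughly each unwanted component is tagged, so a figure obtained at one bench need not transfer to another. Here, missed cells would dilute neuronal transcripts. If the knockout also altered their abundance, their genes would appear differentially expressed, and she might pursue a neuronal phenotype that doesn't exist.

The two weeks are well spent. For unknown reasons, the cocktail gives at least 90% purity in some hands and leaves endothelial cells or oligodendrocytes in others. She should compare Cldn5, Pecam1 and Olig2 with Map2 and Tubb3 in her own flow-through.

If she finds endothelium, she should process a split suspension with and without 10 µL of CD31 MicroBeads, added with the anti-biotin beads. Successful depletion should increase Ct(Cldn5) − Ct(Map2). If she finds oligodendrocytes, she can try anti-O4 MicroBeads before adding the cocktail.

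The collaborator's yield may not transfer either, since recoveries extend from about 24,000 cells to 450,000 and beyond. She should measure RNA from the finished procedure and, if it falls short of about 100 ng, prepare all twenty-four samples by one low-input method, such as 3′-end sequencing with unique molecular identifiers.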